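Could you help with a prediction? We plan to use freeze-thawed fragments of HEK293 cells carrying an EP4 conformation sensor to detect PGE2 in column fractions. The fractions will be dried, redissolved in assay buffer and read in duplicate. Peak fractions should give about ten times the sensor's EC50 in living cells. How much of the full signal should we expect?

Interference from column solvent would be the obvious concern, but drying removes it. What I would question is borrowing a calibration from whole cells for a detector made of their pieces. Proteins don't always bind as tightly once their surroundings are disturbed, so the same dose may occupy fewer sites.

With unchanged affinity and a Hill slope of one, your peak would give 91%. However, prostanoid receptors can lose affinity on fragmentation, even with an unamplified sensor in matched buffer. Allow for an EC50 10 to 30 times higher, which means only a half to a quarter of full signal. Weaker fractions could look empty and be thrown away.

The cause is unknown and other labs' findings are mixed, so measure the shift before spending any fractions. Run PGE2 standards at eight half-log steps from 0.3 to 1,000 times the cellular EC50, on fragments and intact cells together. Make sure both curves level off, then use the fragment curve to set your detection limit and decide how small a volume to redissolve in.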